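A stand-in can make a broken part seem unnecessary. That links two things in today's reading.

Worm geneticists find contraction genes by counting embryos stuck in the pouch where eggs are fertilized. A knockdown can pass this test, yet often trap embryos once the worm is immobilized. Ordinary locomotion possibly helps to force them out.

Similarly, human cells deprived of the folding assistant COSMC can go on displaying traces of a sugar thought to depend on it. A sister protein is probably keeping the sugar-building enzyme slightly active.

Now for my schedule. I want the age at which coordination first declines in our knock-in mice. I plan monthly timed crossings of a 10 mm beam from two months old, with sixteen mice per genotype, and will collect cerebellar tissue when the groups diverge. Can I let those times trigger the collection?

That trigger watches only the final outcome, which compensation can preserve well after the damage begins. Crawling could do for poor balance what locomotion may do for the pouch, or the sister protein for COSMC. I would date onset too late and lose the early tissue.

Mice with a mild deficit can sometimes crawl over without losing time. Not every lab sees this, so I'll check crawl times against walk times within a beam. Each month needs three filmed trials at 12, 10, 8 and 6 mm, as the first difference could be on the middle beams or the narrowest alone. I'll classify all trials blind as walk, crawl or fail, then base collection on walking success, times and slips across those diameters.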